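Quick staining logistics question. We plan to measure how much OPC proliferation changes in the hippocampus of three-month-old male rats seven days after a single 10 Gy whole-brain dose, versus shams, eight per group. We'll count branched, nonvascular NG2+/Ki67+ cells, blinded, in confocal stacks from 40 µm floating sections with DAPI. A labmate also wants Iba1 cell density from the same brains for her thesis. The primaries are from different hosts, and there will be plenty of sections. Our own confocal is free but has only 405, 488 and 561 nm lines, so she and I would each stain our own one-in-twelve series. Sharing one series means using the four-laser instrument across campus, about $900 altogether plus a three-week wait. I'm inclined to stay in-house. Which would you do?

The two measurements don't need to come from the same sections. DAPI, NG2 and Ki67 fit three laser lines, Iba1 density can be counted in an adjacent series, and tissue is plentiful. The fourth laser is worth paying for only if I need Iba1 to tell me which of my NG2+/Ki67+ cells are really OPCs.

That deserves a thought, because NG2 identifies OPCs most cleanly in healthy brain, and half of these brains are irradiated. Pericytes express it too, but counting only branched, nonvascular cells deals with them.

Microglia are harder, because they can acquire NG2 after injury and are themselves branched and nonvascular. They might be a tiny share of all NG2+ cells, but I am counting only the dividing ones. Most OPCs aren't dividing at any moment, so a population that is rare overall could still be a sizable part of my tally.

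Nothing in the design tells me whether that happens after so mild an insult. Only experimental results, still sparse, indicate that dividing microglia can carry NG2 while keeping their branches, with no lesion present, and that they become about eight times as numerous a week after this dose in young adult rats. So I do need Iba1 on each cell I score, and an adjacent series can't supply it.

That makes three essential markers, and I have three lasers. Ki67 already marks the nuclei I care about, so DAPI can go. I'd stay in-house and stain my series for Ki67, NG2 and Iba1, putting Iba1 on a 405 nm secondary and counting only Iba1 negative cells as presumptive OPCs. The excluded fraction will show how much this mattered. Since blue dyes can be dim, I'd first confirm on spare sections that microglia are clear throughout the depth. The thesis count can have its own series with DAPI.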